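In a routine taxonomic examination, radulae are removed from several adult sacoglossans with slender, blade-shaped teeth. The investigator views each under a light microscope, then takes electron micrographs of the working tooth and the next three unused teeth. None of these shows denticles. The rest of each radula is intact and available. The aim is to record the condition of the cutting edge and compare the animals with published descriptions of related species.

All the close-ups come from one short stretch of each radula, and none shows the descending limb.

**1. Why do these observations fall short of establishing smooth teeth?**

Denticulation can change along a radula without tracking tooth age. Used teeth in the descending limb can be denticulate even though the working tooth is smooth, so four matching neighbours cannot speak for the rest. The light microscope does not fill the gap, since fine denticles may be visible only by scanning electron microscopy (SEM).

**2. How should the radulae be examined and scored?**

Position each on its side so that the edges in both limbs are exposed. On an overview image, number the teeth each way from the working tooth. Above all, take SEM close-ups from base to tip of every accessible, fully formed tooth, covering the ascending limb, the working tooth and the descending limb to its end, however uniform they seem.

List each tooth's position, damage and state. Accept an edge as smooth only after tilting the stage, and mark obscured, dirty or broken edges as unscorable. For each animal, give denticulate teeth out of scorable teeth separately for the two limbs. Clear denticles anywhere establish that the animal produces them.

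Describe a mixture as "smooth or finely denticulate within one radula", with a figure of each state labelled by position. An entry of "smooth" requires no denticles in either limb, plus a statement of coverage and resolution.

**3. What could be concluded from a mixture?**

It would mean that this character cannot separate species unaided. Tooth tip shape, pericardium, dorsal sinuses, reproductive anatomy and DNA should also be compared. Published claims of smoothness based on one tooth or light microscopy remain unconfirmed.

Mixed radulae are sparsely documented and wear is untested, so compare several adults before suggesting a cause. Wear gains support if unused teeth are consistently denticulate and used teeth smooth. It cannot account for smooth, fully formed unused teeth. Report a scattered pattern as unexplained.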